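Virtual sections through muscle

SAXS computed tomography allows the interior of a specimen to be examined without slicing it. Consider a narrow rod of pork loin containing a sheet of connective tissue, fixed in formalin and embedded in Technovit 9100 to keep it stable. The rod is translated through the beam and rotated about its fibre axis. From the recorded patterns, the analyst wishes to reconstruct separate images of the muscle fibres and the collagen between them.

An image reconstructed from a q interval represents a structure only if that structure scatters there. Intervals copied from native tissue fail for this rod. Processing into Technovit 9100 shrinks the myofilament lattice by roughly 30%, and since q = 2π/d, its (1,0) and (1,1) reflections move outward by a factor of about 1.4. Collagen's D-period reflections, meanwhile, may vanish altogether, for reasons that are unknown. One could not deduce this from the strength of the two structures, or from ethanol alone, which abolishes the muscle reflections.

Choose the intervals from summed projections. Fit the equatorial profile with a background and two broad Gaussians, starting at 0.25 and 0.43 nm⁻¹. Check that the refined centres stand in a ratio near √3, and reconstruct their background-subtracted intensities. Next, search the meridional sum for orders of a 64–67 nm period. Attempt a collagen image only if they are visible, since an empty image would falsely suggest tissue without collagen.

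These values have a narrow experimental basis. A pilot projection beside an unprocessed piece of the same loin will show how well they apply.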